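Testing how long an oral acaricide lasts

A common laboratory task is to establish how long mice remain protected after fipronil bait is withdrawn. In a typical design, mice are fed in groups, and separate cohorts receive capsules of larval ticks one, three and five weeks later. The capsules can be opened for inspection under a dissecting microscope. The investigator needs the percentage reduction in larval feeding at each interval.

Base this percentage on replete larvae recovered from each mouse. The decline in attached larvae is unsuitable because many feeders escape observation, dead larvae remain anchored, and late arrivals conceal departures. It tends to exaggerate efficacy when protection is partial.

For each interval, apply 40 larvae apiece to about ten treated mice and ten concurrent controls. House them individually in wire cages over moats. Collect twice daily from infestation through day 4, continuing while live larvae feed, and sort flat from replete specimens.

With C and T as the control and treated mean replete counts, efficacy equals 100 × (C − T) / C. Recalculate from molted nymphs after about eight weeks to include delayed losses.

The mouse is the replicate. Group feeding conceals individual intake, and all survivors may come from one animal. Report how many mice yielded replete larvae, and compare each treated mouse's count with its plasma fipronil sulfone.

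Verify that all controls produced replete larvae and that the groups account for similar fractions of those applied. Duration of protection in the field requires separate testing.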